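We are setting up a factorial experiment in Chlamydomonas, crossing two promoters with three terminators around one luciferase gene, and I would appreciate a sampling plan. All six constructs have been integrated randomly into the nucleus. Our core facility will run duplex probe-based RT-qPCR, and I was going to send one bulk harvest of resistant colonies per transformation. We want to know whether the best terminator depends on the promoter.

Screen about 160 colonies from every combination for luminescence first. Expressers can make up less than 5% or as much as about 80%, and terminators can shift that share. Bulk harvests are often largely silent, so even probe-based detection may miss differences visible by luciferase.

If expressers are rare, submit RNA from five reconfirmed top clones for all six combinations. Analyze the proportion expressing as its own outcome, since the RNA now represents only the best performers.

This problem is sparsely documented and inconsistent across labs, so compare transcript and light readings from matching cultures.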